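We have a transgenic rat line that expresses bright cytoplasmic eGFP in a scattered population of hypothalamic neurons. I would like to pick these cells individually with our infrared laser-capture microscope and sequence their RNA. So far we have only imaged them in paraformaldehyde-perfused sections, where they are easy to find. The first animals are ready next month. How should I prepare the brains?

Put sucrose into the unfixed brain before you freeze it. Your usual paraformaldehyde would reduce RNA yield and quality, while plain freezing usually leaves soluble eGFP faint. Sucrose can keep bright cells identifiable through dehydration, with an RNA integrity number (RIN) above 8.

1. Perfuse with phosphate-buffered saline (PBS), then 20% sucrose in PBS. A mouse takes 20 ml of each, so scale up for rats.
2. Refrigerate the brain overnight in 30% sucrose in PBS, freeze it in −40 °C isopentane, and store it at −80 °C.
3. Cut 8-µm sections at −25 °C, keeping slides at −80 °C for two days at most.
4. Transfer them directly through 70%, 95%, 100% and 100% ethanol, one minute each, then two five-minute xylene baths.
5. Vacuum-dry for at least an hour and capture within three hours, pooling about 400 neurons per sample.

The evidence comes from mouse microglia in one laboratory, so try one rat first. Check that neurons show on a fully dried slide, and measure RIN from the leftover tissue.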